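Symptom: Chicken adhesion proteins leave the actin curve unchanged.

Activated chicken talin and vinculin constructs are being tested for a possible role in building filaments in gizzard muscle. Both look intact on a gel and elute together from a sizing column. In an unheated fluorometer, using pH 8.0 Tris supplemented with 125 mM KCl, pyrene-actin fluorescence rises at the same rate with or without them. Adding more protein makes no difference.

The assay may be hiding activity, because only its salt resembles the inside of a bird. Salt screens electrostatic binding, and a cool, alkaline mixture lacks the help that warmth and lower pH give to assembly.

To correct this, reset temperature, pH and salt together. Start near chicken body temperature, about 41 °C, with 100 mM KCl and MOPS adjusted to about pH 7.0 while warm. Prewarm the mixture and measure its temperature in the cuvette. Try actin alone at 1.5–2.5 µM, using less if the lag is too brief to measure. Then run each protein and the pair, dividing every maximum slope by that of actin alone in the same conditions.

Test the pair at 25 mM KCl, pH 7.8 and 20 °C as well. This checks the complex, whereas filament seeds check only the actin. If both settings are negative, investigate the preparation and whether autoinhibition is fully released.

Recovery is known only for active mutants of one talin-vinculin pair, so let these two settings show whether your constructs behave similarly.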